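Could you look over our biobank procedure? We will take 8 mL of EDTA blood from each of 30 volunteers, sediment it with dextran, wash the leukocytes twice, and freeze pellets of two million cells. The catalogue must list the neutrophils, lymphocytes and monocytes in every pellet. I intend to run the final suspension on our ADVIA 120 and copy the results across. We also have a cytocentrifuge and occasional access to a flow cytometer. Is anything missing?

Keep the analyser for counting, but get the catalogue's cell types elsewhere. Its differential depends on myeloperoxidase staining, and dextran sedimentation causes neutrophils to shed some of that enzyme however carefully you work. The paler cells are scored as monocytes, so your entries would have too many monocytes and too few neutrophils.

Here is the plan I would follow.

1. Before adding dextran, run a full count and differential on the blood. File these as the volunteer's values.
2. Keep handling gentle, sedimentation time fixed and spins to a minimum.
3. Read the suspension's leukocyte concentration from the baso channel, whose nuclear measurements survive isolation. At five million cells per mL, for example, your two million cells require 0.40 mL. Ignore the accompanying differential even when no warning appears.
4. Make a cytospin before freezing, stain it and classify 400 cells. Book the cytometer and use lineage markers if users need precise monocyte numbers, because a slide estimate of 6% carries about ±2.3 percentage points of uncertainty.
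5. Multiply each fraction by two million. A slide showing 62% neutrophils would give 1.24 million per pellet. Enter the source of the fractions beside the numbers.

To save labour, compare your first volunteers' whole-blood percentages with their slides or flow results. Use blood percentages alone only if they agree well enough for the catalogue, since dextran may not recover every cell type equally.

The evidence for this artefact comes from one laboratory and supplies no error rate, so inspect your own plots. Degranulation shows as a leftward movement of neutrophils in the peroxidase display, relative to blood, with a stable baso display. The baso polymorphonuclear fraction should also approximate the slide's neutrophils plus eosinophils. It cannot replace the slide, though, because that channel groups lymphocytes with monocytes.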